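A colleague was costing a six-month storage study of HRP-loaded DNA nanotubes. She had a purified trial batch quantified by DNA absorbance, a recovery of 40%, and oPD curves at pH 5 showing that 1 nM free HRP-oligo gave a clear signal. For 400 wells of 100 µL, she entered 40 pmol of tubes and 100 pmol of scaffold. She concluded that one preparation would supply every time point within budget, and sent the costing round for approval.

The costing should wait until the trial batch has been assayed beside free conjugate. Both the price and the claim that one preparation will suffice depend on 1 nM tubes behaving like 1 nM enzyme. A DNA reading cannot establish that, because it includes empty tubes and says nothing about catalysis.

With oPD at pH 5, open tubes can be around fivefold less active per mole, even with four capture strands, and switching to TMB can widen the gap. Her scaffold requirement could therefore be 500 pmol before extras, and an underdosed study might start with too little signal to follow any decay. She should not automatically multiply by five, though. Well-loaded closed cages can show almost tenfold higher turnover than free HRP with ABTS at pH 7.5. Outcomes differ among labs, and the cause has not been tested.

She should first check that the design has several capture strands. Next, she should run tubes at 0.1, 0.3, 1, 5, 10, 20 and 40 nM in the study's own buffer and oPD. The reference should be 1 nM conjugate with added empty origami that cannot bind it, under matching pH, salt and solvent conditions. Tubes without capture strands should also go through loading and purification. Otherwise, she could spend six months following the stability of leftover free enzyme.

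Using blank-corrected initial slopes from independent loadings, she can calculate r, the rate per mole of tubes over the rate per mole of conjugate. Her working concentration becomes 1/r nM, which already accounts for occupancy. She should verify the colour at the scheduled reading time, and should not count on extra oPD to compensate for low activity.

The study then needs 40/r pmol. Adding pilots and repeats and dividing by 0.4 gives the scaffold to be priced, and shows whether a single preparation can cover all six months.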